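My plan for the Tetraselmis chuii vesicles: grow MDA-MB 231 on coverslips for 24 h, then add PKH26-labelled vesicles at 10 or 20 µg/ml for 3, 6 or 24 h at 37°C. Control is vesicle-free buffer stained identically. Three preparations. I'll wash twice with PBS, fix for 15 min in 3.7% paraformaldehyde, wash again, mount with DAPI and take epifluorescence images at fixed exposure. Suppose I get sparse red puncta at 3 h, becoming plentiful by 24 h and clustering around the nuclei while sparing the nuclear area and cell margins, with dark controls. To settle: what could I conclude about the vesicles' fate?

Epifluorescence resolves depth poorly, so it is worth asking whether vesicles stuck to the outside of the cells could give this picture. To change the interpretation, they would have to account for most of the puncta, and the distribution argues against that. Particles on the upper surface should appear over the nucleus and out towards the margins as well. Yours would avoid both and gather around the nucleus over hours. That is what you expect of objects in the cytoplasm, which are excluded by the nucleus and carried inward along microtubules. A few puncta may be on the surface, but surface binding explains the overall pattern poorly.

PKH26 can also form vesicle-sized aggregates that cells take up. Your identically stained buffer tests for this, and it stays dark. The match is imperfect, since vesicles can alter how dye aggregates and is recovered, but aggregates would have to be plentiful with vesicles and almost absent without them to explain the signal. Nothing here suggests that.

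The remaining limit is that PKH26 follows lipid and can persist after a vesicle has been dismantled. That is quite plausible by 24 h, so a punctum may be a compartment holding label from many vesicles. It limits what you can say about their integrity without undermining the evidence for entry.

You could conclude that MDA-MB 231 cells progressively internalise the vesicles and that their labelled membrane accumulates in perinuclear compartments, most likely late endosomes or lysosomes. The images would not establish whether the vesicles stay intact or release cargo into the cytosol. Confocal imaging with a marker such as LAMP1 would identify the compartment, but the uptake reading is sound as planned.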